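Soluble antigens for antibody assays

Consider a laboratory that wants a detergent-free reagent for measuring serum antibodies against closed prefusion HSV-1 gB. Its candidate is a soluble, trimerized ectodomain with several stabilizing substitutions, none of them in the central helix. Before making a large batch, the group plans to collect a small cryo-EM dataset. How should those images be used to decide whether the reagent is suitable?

Showing that the particles are not postfusion is insufficient, because prefusion-like gB can be open or closed. In full-length, detergent-solubilized HSV-1 gB, the central-helix prolines H516P and N511P each trap the open, primed state, while wild type is mostly closed and S392C/A527C uniformly so. Stabilized ectodomains containing H516P are open as well. Lacking these prolines does not guarantee a closed ectodomain, however, so the candidate should be classified before it is accepted or altered.

Select the prefusion-like particles, subclassify them in three dimensions, and fit the closed and open wild-type models into each class. Count a class as closed if its apex is sealed and its helices are straight and tightly bundled. Count it as open if the apex is cracked and the helix kinks near residue 511.

If closed particles are a minority, try a proline-free S392C/A527C version and classify it in turn, since that design is unproven as an ectodomain. If the candidate is mostly closed, keep it unchanged and make the large batch.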